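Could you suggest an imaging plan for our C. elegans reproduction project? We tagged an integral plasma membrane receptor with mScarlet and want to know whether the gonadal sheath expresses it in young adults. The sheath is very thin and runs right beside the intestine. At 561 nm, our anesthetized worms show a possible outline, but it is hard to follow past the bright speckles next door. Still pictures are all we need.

Those speckles are probably gut autofluorescence, which longer exposures will only brighten. Brief heating nearly removes it and generally spares membrane-anchored tags. Rinse off any anesthetic, add about 1 ml of 95°C water to the settled worms, and cool promptly. Try a few seconds to a minute, using the shortest effective time. Support for this is limited, so confirm your receptor's brightness and pattern against live siblings at identical settings, with untagged controls treated both ways. Keep soluble, peripheral membrane, nuclear interior and mitochondrial markers live, along with any study of lumen shape.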